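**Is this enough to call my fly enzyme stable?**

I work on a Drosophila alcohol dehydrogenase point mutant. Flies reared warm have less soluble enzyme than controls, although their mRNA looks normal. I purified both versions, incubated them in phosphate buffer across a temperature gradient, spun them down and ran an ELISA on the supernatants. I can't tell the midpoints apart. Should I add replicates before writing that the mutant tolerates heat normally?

**Best answer**

Add a crowded condition first. More replicates would only sharpen your answer about phosphate buffer. Cytoplasm is so full of large molecules that partly unfolded proteins associate more readily, and a mutant can look normal until it faces those conditions.

Make 40% (w/v) Ficoll 70 in your buffer and add three parts to one part of enzyme at 1 mg/ml. Set up parallel tubes with plain buffer. Do this for wild type too, because Ficoll may shift even a healthy protein's curve. Give all four sets two hours on the gradient, in triplicate, with controls left at 4°C. After cooling, dilute everything to an equal, low Ficoll level so that pelleting and ELISA are comparable, then spin and assay as before.

Scale each set to its cold control and fit the midpoints. You want (mutant − wild type) in Ficoll minus (mutant − wild type) in buffer, with a confidence interval. If that is convincingly negative, your first assay missed a weakness. There is little evidence on how common this is, so let your own comparison decide.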